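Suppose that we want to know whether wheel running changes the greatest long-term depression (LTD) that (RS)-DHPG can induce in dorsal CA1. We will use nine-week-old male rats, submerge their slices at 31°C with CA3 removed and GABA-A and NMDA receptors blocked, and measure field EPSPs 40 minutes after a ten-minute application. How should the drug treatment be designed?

Epileptiform bursting is the usual worry when inhibition is blocked, but its main source, CA3, will have been cut away.

The harder demand lies in the word "greatest". To measure a ceiling, we need a stimulus so strong that more would add nothing, and it is tempting to borrow one that saturates some other assay. Yet each readout has its own concentration-response curve. If ours is still rising at the borrowed value, we will underestimate the ceiling, and any change in sensitivity will look like a change in capacity.

Here the tempting value is the customary 100 µM, which nearly saturates receptor assays. For unknown reasons, it gives only about half-maximal LTD in adult rat CA1, where limited evidence puts the EC50 near 120 µM dorsally and 70 µM ventrally. If running merely lowered the EC50, we would wrongly credit it with enlarging the capacity for LTD.

The largest dorsal LTD takes about 1 mM. In both runners and controls, give separate slices vehicle, 10, 30, 100, 300 or 1,000 µM, and add 3 mM to check the plateau. Twenty millilitres at 1 mM needs about 3.7 mg, so dissolve it freshly in saline and check the pH. Because selectivity at these levels is untested, confirm that fibre volleys stay stable and that combined mGlu1 and mGlu5 antagonists prevent the depression. Fit Hill curves with free slopes, compare maxima and EC50s separately, and report a maximum only if it is well constrained and 1 and 3 mM give similar LTD.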